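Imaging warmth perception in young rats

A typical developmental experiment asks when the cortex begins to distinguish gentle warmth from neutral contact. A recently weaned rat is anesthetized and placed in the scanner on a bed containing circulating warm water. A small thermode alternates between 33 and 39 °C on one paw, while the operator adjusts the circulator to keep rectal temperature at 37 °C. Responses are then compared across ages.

Place a thin fiber-optic probe, calibrated in the magnet, between the skin and the bed directly above a water channel. Read it in the bore after core temperature has leveled off. Take separate readings under the mid-trunk and chest, and from the back, scalp, air and stimulated paw.

A rectal probe cannot substitute for these measurements. The contact patch runs above core temperature by approximately (heat loss − metabolic heat) / (contact area × conductance per unit area). Cooler air or poorer contact thus demands hotter skin. In mice, floor heating alone can mean 44–47 °C underneath and only about 35 °C on top. Those values have a narrow evidence base and cannot simply be transferred to rats, but the same heat balance applies. An experiment on gentle warmth may unknowingly include continuous painful heat. Check each age, since growth alters both heat loss and contact.

Where the interface exceeds about 39 °C, surround the animal with air near core temperature, preferably supporting it on a grid. Adjust floor and shell heating independently until belly, back and rectum lie within about half a degree of target.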